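The protein ATG2A holds two membranes together and passes lipids between them. Mutations meant to stop the passing can also loosen the hold, so a mutant's failure in cells does not prove that lipid transfer is essential.

Replacing a membrane enzyme's stem with a very short linker is meant to remove only its sequence. Activity can collapse, possibly through misfolding, although an equally foreign linker of intermediate length works. In each case, one loss takes the blame for two.

**Exercise**

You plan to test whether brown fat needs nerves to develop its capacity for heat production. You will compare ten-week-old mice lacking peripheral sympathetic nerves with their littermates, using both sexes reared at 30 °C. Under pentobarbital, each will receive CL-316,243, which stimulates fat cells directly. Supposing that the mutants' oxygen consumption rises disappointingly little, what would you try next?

**Solution**

The lesion removes more than the input being tested, which tends to inflate that input's apparent importance. Nerve supply to fat corresponds to lipid transfer or stem sequence, and circulatory control to tethering or folding. Burning fuel requires oxygen delivery, which these mice probably cannot sustain once pentobarbital depresses their heart and lungs. Normal fat can therefore look badly underdeveloped.

Unlike the protein defects, this one largely lifts when the assay conditions change, so repeat the measurement awake. Allow 90 minutes in a metabolic cage at 33 °C, then inject saline to gauge handling. Once the trace settles, inject CL-316,243 at 1 mg/kg subcutaneously and record for three hours. Expect most of the gap to close, although males may retain some. Follow up any remainder by respirometry of collagenase-digested brown fat, together with depot mass and levels of the heat-producing protein UCP1.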